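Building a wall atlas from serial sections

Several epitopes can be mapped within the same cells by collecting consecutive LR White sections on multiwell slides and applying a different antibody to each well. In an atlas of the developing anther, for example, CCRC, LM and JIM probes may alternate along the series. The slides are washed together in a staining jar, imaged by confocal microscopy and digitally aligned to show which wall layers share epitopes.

The wells must be laid out with washing in mind. A common jar imposes one buffer on every probe, and the 500 mM NaCl of many CCRC protocols can leave LM and JIM labeling faint or irregular. The atlas may then show gaps where epitopes are present.

Distribute the series between two sets of slides. Using 10 mM potassium phosphate at pH 7.2, wash the CCRC set with 500 mM NaCl and the LM and JIM set with 100 mM. Prepare the anti-rat secondary at 100 mM as well, since it bathes the bound primary. A protocol already successful in ordinary PBS or TBS needs no alteration.

When mouse probes are bright and rat probes dim, examine salt before faulting the secondary or recording an absence. Process neighboring sections at both concentrations with identical reagents and confocal settings, accompanied by positive tissue and no-primary wells. Restored specific signal means that the affected series should be relabeled. The lower concentration is a working value from one laboratory, and sensitivity may differ among antibodies.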